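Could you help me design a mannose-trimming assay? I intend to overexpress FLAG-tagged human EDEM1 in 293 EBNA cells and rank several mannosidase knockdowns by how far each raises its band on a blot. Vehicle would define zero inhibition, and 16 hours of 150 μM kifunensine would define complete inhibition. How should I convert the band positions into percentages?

First establish what the top of your scale measures. Under these conditions, tagged EDEM1 can run more slowly than its control even after its N-glycans are removed. Dividing by the whole kifunensine shift could therefore put something other than mannose into every score.

1. Denature vehicle and kifunensine lysates and split each in two. Digest one half with PNGase F according to the manufacturer's protocol, and incubate the other without enzyme.

2. Run all four samples on one gel. Put the digested pair next to each other, with similar amounts of EDEM1, so that uneven loading does not confuse a small offset.

3. Compare that pair. If the bands co-migrate, N-glycans account for the shift and your reference needs no further investigation.

4. If they are separated, repeat with more enzyme or a longer incubation. A gap that survives complete digestion cannot come from mannose on the removed glycans, although mannose may still contribute to the undigested shift.

5. Describe any such gap as an additional change of unknown cause. The drug might delay signal sequence cleavage, or the protein might acquire a modification that PNGase F leaves behind. You do not need to settle this to rank knockdowns.

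6. If the reference passed, confirm that the knockdown shifts also disappear on digestion. Then calculate 100 × knockdown shift ÷ kifunensine shift, measuring each against its own control on the same gel. Call this a relative mobility score, since distance is not a direct count of mannose residues.

Do the four-lane check before preparing the full knockdown panel, because it determines which readout you can use. If the gap closes, go ahead with the mobility ranking. If it persists, drop the whole kifunensine shift as your 100% standard and rank the knockdowns by analysing glycans released from purified EDEM1.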